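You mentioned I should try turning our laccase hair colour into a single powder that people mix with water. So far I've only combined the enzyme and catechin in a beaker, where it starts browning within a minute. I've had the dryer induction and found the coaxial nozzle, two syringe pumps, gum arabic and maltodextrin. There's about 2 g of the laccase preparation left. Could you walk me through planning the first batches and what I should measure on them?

Keep the laccase and catechin in separate feeds so they meet only at the nozzle, and rehearse without enzyme until you get dry powder. Start with the laccase outside, where it should stay near the droplet surface and dry first. The core stays wet longest, so enzyme placed there has more time to brown catechin that diffuses in.

For the outer feed, try 100 mg of laccase preparation in 20 mL of 15% maltodextrin. For the centre, use 200 mg of catechin in 40 mL of 15% carrier, half gum arabic and half maltodextrin, near pH 5. Heat the gum solution to about 90 °C for 15 minutes first, since it can contain oxidases, and dissolve the catechin as it cools. Pump the laccase at 1 mL/min and the catechin at 2 mL/min, starting near 130 °C inlet and adjusting for a 60 to 70 °C outlet. Enzyme dust sensitises, so collect under extraction.

Make a catechin-only batch, an enzyme-only batch and a co-sprayed batch, using just 200 mg of enzyme altogether. Record yield, powder colour and water activity, aiming below 0.3. Measure retained activity with ABTS on the enzyme-only powder, then compare browning rates and 30-minute colour on white hair tresses against a fresh mixture at matching doses. Repeat after two weeks sealed with desiccant.

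You want pale powder that browns when wetted. If it emerges brown, slow both feeds or blend the two separate powders. If activity is poor, lower the outlet temperature. If it browns well but barely dyes, increase the catechin. The outer channel may not suit every enzyme, as some are damaged at the droplet surface, so spend another 100 mg on a batch with the channels swapped and compare powder colour and browning rate.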